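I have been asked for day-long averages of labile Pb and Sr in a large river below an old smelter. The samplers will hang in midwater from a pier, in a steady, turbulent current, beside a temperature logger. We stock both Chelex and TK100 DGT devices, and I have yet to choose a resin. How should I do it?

Temperature affects diffusion, but the logger lets me allow for that. One candidate resin, though, puts something into the medium as it samples, and such a release can change how much metal is available. TK100 emits protons, which probably explains why its soil Pb values are about three to ten times those from Chelex.

For that to happen, acid has to build up beside solids holding Pb. A large, turbulent river carries it away and dilutes it, so it should matter little here.

I will use TK100 for both metals, since Chelex holds Sr poorly. I'll deploy for 24 hours, correct the eluted masses for recovery, and calculate concentrations as usual, with diffusion coefficients for the logged temperature.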